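Add trypan blue to coral algae preserved in formalin, and you might expect every cell to turn blue, since all are dead. Reportedly, those that were alive at fixation still keep the dye out. Why is unknown, but the distinction outlives the cells.

Now drop nematodes briefly into near-boiling water. Most of their distracting gut fluorescence vanishes, again unexplained, while reporters anchored in membranes generally stay bright and in place. Both treatments sound ruinous and leave something measurable, and the second actually cleans up the measurement.

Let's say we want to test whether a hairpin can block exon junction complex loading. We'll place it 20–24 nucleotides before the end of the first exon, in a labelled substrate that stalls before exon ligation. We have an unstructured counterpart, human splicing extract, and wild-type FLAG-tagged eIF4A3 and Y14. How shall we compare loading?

We need to separate a firmly held population from a loosely held one. Destructive treatments can do that, because different features have different breaking points. Think of the loaded complex as the anchored reporter, spliceosome-associated eIF4A3 as the gut glow, and detergent as the heat. If we shy away from detergent, eIF4A3 may recover both RNAs, and we could dismiss a hairpin that works.

Worms can't tell us which detergent to choose. We know separately that the eIF4A3–MAGOH–Y14 clamp holds RNA in 1% Empigen BB with no crosslink, even when pulled by Y14, which binds indirectly. Recruitment alone doesn't survive.

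So supply each bait from the start of splicing, then divide the reactions between mild buffer and 1% Empigen, maintained through binding and washes. A hairpin that blocks loading but permits recruitment should leave eIF4A3 recovery in mild buffer, while removing recovery by both baits in Empigen.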